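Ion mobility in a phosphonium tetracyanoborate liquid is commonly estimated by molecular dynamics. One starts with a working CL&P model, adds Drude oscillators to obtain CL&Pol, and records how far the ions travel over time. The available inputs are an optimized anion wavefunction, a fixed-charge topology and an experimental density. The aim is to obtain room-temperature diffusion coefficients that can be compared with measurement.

Diffusion follows from displacement, D = lim MSD/(6t), and displacement depends on forces. Polarization adds an energy −αE²/2, so field errors tolerated by fixed-charge models gain influence. This plausibly explains why CHELPG charges, poorly constrained on buried atoms, can cluster tetracyanoborate and cut diffusion about four- to sevenfold. Therefore, compute atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, average equivalent atoms, and enter them, totaling −1, before adding Drudes. Scale only cation–anion Lennard-Jones well depths, or diffusion greatly overshoots. Evidence is narrow, so verify density and diffusion against experiment.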